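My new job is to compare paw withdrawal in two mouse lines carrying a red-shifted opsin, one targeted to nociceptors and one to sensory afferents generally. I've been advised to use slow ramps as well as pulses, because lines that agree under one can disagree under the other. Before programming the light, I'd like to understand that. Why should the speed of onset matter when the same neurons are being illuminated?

The same neurons receive different inputs. Abrupt stimuli synchronize spikes more than gradual ones, and ChR2, at least, desensitizes in sustained light. With ChR2, nociceptor-line mice withdraw early and consistently during ramps, while all-afferent mice withdraw much later on some trials, although pulses separate them only modestly.

Why the lines diverge is unresolved. Touch afferents activated alongside nociceptors may inhibit transmission in the spinal cord. Alternatively, the lines may differ in light sensitivity, leaving one hovering near threshold as the light rises. Testing both waveforms is worthwhile either way. Since the contrast is established with ChR2, I'll treat my opsin's ramp response as unknown until I measure it.

I'll mount the red source and pilot peak intensity and trial spacing. Each mouse will get a 100 ms pulse series and seven 15 s ramps, timed automatically and stopped at withdrawal. Averages would hide an animal's trial-to-trial spread, so I'll plot cumulative latencies for each waveform and compare the lines on each mouse's median and coefficient of variation, its standard deviation divided by its mean.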